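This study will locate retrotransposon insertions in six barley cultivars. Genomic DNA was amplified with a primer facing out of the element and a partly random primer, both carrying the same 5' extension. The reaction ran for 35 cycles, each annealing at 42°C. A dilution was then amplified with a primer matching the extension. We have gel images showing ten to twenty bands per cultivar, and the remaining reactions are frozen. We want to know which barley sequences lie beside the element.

**Basis for the analysis.** We will treat every band as unassigned until it passes nested PCR, because a large genome offers the random primer far more pairs of sites than there are element ends.

That argument can mislead. When stringent cycles first copy the flanks linearly and a highly degenerate primer then gets only one to three cycles to bind, its priming is probably rare. Products needing it twice lose out to junctions needing it once, and nesting is usually unnecessary.

Our reaction, however, annealed at 42°C for all 35 cycles. The flanks had no head start, and products with the random primer at both ends could form and multiply throughout. The customary caution therefore applies.

**Steps**

1. Repeat the first reaction with the element primer alone, the random primer alone and both together. Reamplify all three and flag bands that appear with a single primer.
2. Design two nested, outward-facing primers without the extension, between the original primer and the element's end. Leave at least 30 known bases beyond the inner one.
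3. Dilute the stored first reactions about 50-fold and amplify with the outer nested primer and the extension primer. Dilute again and repeat with the inner nested primer. Include an extension-only control at each stage.
4. Run the two nested reactions side by side. Keep bands that shorten by the distance between the nested primers and are absent from the controls.
5. Clone and sequence those bands. Accept a junction only if the read continues from the primer through the expected element end and into flanking DNA.
6. Map each flank, and confirm it on genomic DNA with one flank primer and one element primer.

**Reporting.** We will count only confirmed junctions and list flanks that map to several places as unplaced. A missing band will not be taken as proof that a cultivar lacks an insertion.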